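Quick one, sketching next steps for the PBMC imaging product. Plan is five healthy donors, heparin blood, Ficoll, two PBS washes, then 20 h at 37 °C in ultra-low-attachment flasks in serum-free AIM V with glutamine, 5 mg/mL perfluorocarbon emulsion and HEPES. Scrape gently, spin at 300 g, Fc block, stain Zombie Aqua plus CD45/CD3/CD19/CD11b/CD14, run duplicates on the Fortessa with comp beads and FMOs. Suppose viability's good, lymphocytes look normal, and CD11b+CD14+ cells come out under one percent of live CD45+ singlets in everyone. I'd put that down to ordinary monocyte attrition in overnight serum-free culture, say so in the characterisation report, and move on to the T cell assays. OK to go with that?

Monocytes usually make up roughly 10 to 20 percent of PBMCs. Some loss overnight is expected, but AIM V ordinarily supports them, so near disappearance in all five donors is a poor fit for routine attrition. Adhesion is also an unlikely full explanation, given the ultra-low-attachment flasks and scraping. Good viability offers little reassurance, because disintegrated or excluded cells never enter that figure.

The staining and gating assume that cells retain the scatter and markers of ordinary PBMCs. These cells have spent 20 hours with a concentrated emulsion, which monocytes engulf far more readily than lymphocytes do. Droplet-filled monocytes may have much higher side scatter, placing them off scale or outside the usual cell and singlet gates. Increased autofluorescence in the Zombie Aqua channel could classify them as dead, and culture or uptake could reduce surface CD14. Compensation beads and FMOs would not recover cells excluded upstream. Heavy loading could also kill monocytes selectively while leaving lymphocytes normal. Loss by flotation during the spin is unlikely, since perfluorocarbon is dense and should help loaded cells pellet.

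The distinction matters for an imaging product. If monocytes are present but uncounted, they could carry much of the label, so the eventual signal might be wrongly attributed to lymphocytes. If the emulsion kills them, that is a product effect, and it could alter T cell assays that depend on antigen presentation.

The attrition explanation carries a high risk of being wrong and should stay out of the report pending two checks. First, reanalyse from ungated events, viewing CD45, CD11b and CD14 against side scatter, including events piled on the axis. Second, compare matched cultures with and without emulsion, using lower scatter gain and absolute counts. Similar loss in both would support attrition. An emulsion-related effect seems more likely, although whether the cells are hidden or dead remains open.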